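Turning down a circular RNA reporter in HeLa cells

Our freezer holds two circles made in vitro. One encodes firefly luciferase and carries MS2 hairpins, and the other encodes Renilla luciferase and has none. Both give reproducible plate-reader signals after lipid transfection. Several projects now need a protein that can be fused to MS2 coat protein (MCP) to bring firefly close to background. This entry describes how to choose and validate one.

1. Build MCP fusions of CNOT7 and DCP1A first, because this choice matters most. Ruling out deadenylation and decapping factors seems logical for an RNA without ends, yet either can lower output by over 90%. Expect only around 40% from the established circle-decay factor YTHDF2. That figure applies to plasmid-derived circles, so the gap is approximate.

2. Choose any backups by measured repression. TOB2, CNOT2, CNOT4 and ZC3HAV1 have support from plasmid reporters. Do not substitute DCP2 for DCP1A, because the decapping enzyme itself is not a demonstrated repressor here, and subunits of one complex are not interchangeable.

3. Treat the circles with RNase R and inspect them by electrophoresis, since digestion only enriches circles. Deliver effectors as capped, tailed mRNA. A plasmid reporter would let effects on splicing or the linear precursor confuse the result.

4. Seed 20,000 cells per well of a 96-well plate. The next day, transfect effector, firefly circle and Renilla circle at 6:1:1, totaling 100 ng. Include Flag-MCP wells to account for coat protein binding alone.

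5. At 48 hours, calculate remaining output as (firefly/Renilla with effector) divided by (firefly/Renilla with Flag-MCP). Expect roughly 0.1 or less. Then vary time and dose to find the onset and lowest effective amount.

6. Confirm that a hairpin-free firefly circle escapes repression and that raw Renilla stays steady. These checks expose general effects on expression.

7. Run junction-spanning RT-qPCR before claiming degradation. Less protein with unchanged RNA suggests translational repression, although RNA trapped in endosomes can hide decay.

8. Use CNOT7 D40A only to test dependence on catalysis. It still represses, so it cannot serve as a negative control.

The synthetic-circle evidence comes from one luciferase system and does not establish complete shutoff. Repeat these checks whenever the cells, IRES or hairpin positions change.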